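Splicing reporters are meant to reveal whether a short sequence changes how RNA is cut and joined. Candidates are judged against a "neutral" insert, but that insert can contain an overlooked suppressing motif, making real suppressors look inactive.

Likewise, tension sensors report pulling through longer-lived fluorescence. Their truncated, force-free controls can read longer than the working sensor, possibly because truncation changes their shape. Both references produce the very signal they should lack.

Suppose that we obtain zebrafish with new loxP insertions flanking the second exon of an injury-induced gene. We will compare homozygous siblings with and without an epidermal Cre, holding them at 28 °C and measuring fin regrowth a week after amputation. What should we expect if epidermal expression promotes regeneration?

Every control carries inserted DNA, and a modification that mimics the treatment narrows the measured gap. Like the neutral insert, these loxP sites are only assumed silent. Most floxed alleles work, so expect slower regrowth with Cre, but damaged splicing could shrink or erase that difference.

This is only a suspicion in these fish. The precedent is the mouse Atf4 allele MGI:4360510, reported null without Cre because its cassette disrupts the first splice donor.

1. Sequence each insertion junction and inspect nearby splice sites.
2. Intercross Cre-free heterozygotes.
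3. Compare protein in injured fins from homozygous and wild-type siblings.
4. Proceed if levels match and Cre removes the protein. Include wild types throughout if expression is reduced, and replace the allele if it is absent.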